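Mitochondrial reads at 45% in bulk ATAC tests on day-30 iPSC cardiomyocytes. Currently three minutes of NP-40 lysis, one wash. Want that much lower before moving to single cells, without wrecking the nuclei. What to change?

Switch to Omni-ATAC lysis with a Tween wash. Cardiomyocytes are packed with mitochondria, and NP-40 alone leaves plenty of their DNA in the pellet. Getting below 20% is a reasonable aim.

1. Start with gently dissociated cells, ideally over 85% viable.
2. Lyse 50,000 to 100,000 cells for three minutes on ice in 50 µL of 10 mM Tris pH 7.4, 10 mM NaCl and 3 mM MgCl2, with 0.1% NP-40, 0.1% Tween-20 and 0.01% digitonin. Include 1% BSA to limit clumping.
3. Wash twice in 1 mL of the same buffer without NP-40 or digitonin. Spin at 500 g for five to ten minutes at 4°C, preferably in a swinging bucket, and remove the supernatant thoroughly because it carries the mitochondria.
4. Include 0.1% Tween-20 and 0.01% digitonin in the bulk tagmentation.

Compare three, five and eight minutes of lysis against your current method. Choose the shortest that gives over 90% trypan-positive nuclei with smooth outlines, then check mitochondrial fraction and TSS enrichment by shallow sequencing.

If nuclei still trail myofibrils, which trap mitochondria, add five to ten gentle Dounce strokes and an iodixanol gradient, starting with more cells to cover losses. Sorting nuclei on 7-AAD also works, and Cas9 depletion of mitochondrial fragments can rescue finished libraries.

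Do your final test in the single-cell kit's own nuclei buffer and tagmentation mix, since the percentage can shift.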